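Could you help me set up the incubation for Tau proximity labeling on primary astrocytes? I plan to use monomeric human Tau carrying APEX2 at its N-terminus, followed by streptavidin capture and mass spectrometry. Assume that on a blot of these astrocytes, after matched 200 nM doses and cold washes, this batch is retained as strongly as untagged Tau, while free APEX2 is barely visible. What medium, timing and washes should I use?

Proximity labeling can reveal receptors only when the bait binds the cells. N-terminal APEX2 can abolish Tau's binding to SH-SY5Y neuroblastoma cells, which is why new designs should start with a C-terminal tag. Your fusion already binds your astrocytes like untagged Tau and above free enzyme, so it needs no redesign.

Dilute it to 200 nM in cold, serum-free DMEM/F-12 and apply it for 30 minutes at 4 °C. Treat parallel cultures with free APEX2. Wash cold three times, then go ahead with labeling.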